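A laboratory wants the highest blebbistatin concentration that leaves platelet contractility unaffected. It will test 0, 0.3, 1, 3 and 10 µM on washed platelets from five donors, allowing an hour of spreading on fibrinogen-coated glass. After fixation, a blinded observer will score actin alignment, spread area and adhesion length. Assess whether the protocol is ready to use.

Model answer: A claim of no effect will rest entirely on how well something gets built. If the builder has reserve capacity, the product stays the same until that reserve is exhausted. Bloodstream trypanosomes illustrate this by growing normally after losing most of their mitochondrial ATPase, an enzyme they cannot live without.

Myosin seems to have a comparable reserve for organising the platelet cytoskeleton. Traction roughly halves at 1 µM blebbistatin, but alignment changes only above about 16 µM, and area withstands even 100 µM. The laboratory could thus call 10 µM harmless when a tenth of that already weakens the cells.

The protocol needs new endpoints, because low doses loosen the interior of adhesions and bundles while leaving adhesion length almost unchanged. Image phalloidin by STED, draw profiles perpendicular to bundles, and divide background-subtracted integrated intensity by width. Co-stain myosin IIA and measure cluster intensity. On separate coverslips, image vinculin by STORM and obtain nanocluster area and density, starting DBSCAN clustering at a 17 nm radius and 15 points. At 3 µM, expect both intensities to drop and the vinculin clusters to become larger and less dense. Since packing reports force indirectly, verify the chosen concentration on micropost arrays.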